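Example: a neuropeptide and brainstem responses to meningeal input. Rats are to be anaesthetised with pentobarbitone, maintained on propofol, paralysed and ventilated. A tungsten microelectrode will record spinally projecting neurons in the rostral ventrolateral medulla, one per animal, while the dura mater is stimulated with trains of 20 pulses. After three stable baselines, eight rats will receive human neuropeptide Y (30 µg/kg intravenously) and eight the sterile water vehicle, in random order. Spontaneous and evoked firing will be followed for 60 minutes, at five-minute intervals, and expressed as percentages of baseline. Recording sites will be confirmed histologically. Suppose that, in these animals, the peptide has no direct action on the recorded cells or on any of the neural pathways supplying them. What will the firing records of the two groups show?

A false conclusion of neural drug action could survive stable baselines, a flat vehicle record and correct histology, because none of these reveals what the peptide does to the circulation. Neuropeptide Y constricts vessels through Y1 receptors on smooth muscle. The dose is about 7 nmol/kg, enough to raise arterial pressure by roughly tens of mmHg.

That matters particularly for these cells. Many spinally projecting neurons of the rostral ventrolateral medulla drive sympathetic vasomotor tone and are strongly inhibited by baroreceptor input. A rise of this size can slow them markedly or silence them, through a normally working reflex on which the peptide has no direct action. Propofol may blunt the reflex but is unlikely to abolish it. The small water injection should do little.

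The groups will therefore probably differ. Vehicle records should stay near 100%, while spontaneous firing after peptide should fall within minutes, then recover as pressure subsides, roughly over tens of minutes. Evoked firing will probably fall too, though less predictably. This would mimic inhibition of meningeal input. Arterial pressure should be recorded continuously, each cell tested for barosensitivity, and the peptide compared with a matched pressure rise from phenylephrine, or retested after baroreceptor denervation.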